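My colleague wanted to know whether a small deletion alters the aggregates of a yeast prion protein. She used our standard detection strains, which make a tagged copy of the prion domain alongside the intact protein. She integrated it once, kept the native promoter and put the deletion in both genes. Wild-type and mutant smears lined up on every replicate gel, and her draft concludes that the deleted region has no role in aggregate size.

Most people would first run longer gels or add replicates, in case a slight shift had been overlooked. Neither helps if the difference has vanished inside the cell. A co-expressed prion-domain fragment can abolish a mutation's effect on size, reproducibly, despite all three of her precautions.

She should repeat the comparison in strains with no tagged construct, using semi-denaturing agarose gels, matched protein levels and an antibody to the native protein. That result determines what she can say about the deletion. If later work requires a tag, she should put it on full-length protein carrying the corresponding allele, run tagged and untagged pairs together, and keep the construct only if any shift has the same direction and roughly the same size. A slight or missing shift also deserves an independent check, such as seed recovery after guanidine treatment in the untagged strains.

This interference is known from one Sup35 deletion in one setting, so she should not presume a hidden effect. Meanwhile, the draft should read, "No size difference was detected in the presence of the tagged fragment."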